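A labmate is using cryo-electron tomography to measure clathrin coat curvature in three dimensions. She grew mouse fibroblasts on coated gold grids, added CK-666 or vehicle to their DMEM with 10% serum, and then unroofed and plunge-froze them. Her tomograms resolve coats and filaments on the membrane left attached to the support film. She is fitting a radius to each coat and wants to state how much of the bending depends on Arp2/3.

A quick comparison of those radii would probably assign too little of the bending to Arp2/3. It treats the drug group as free of branched actin, whereas cells dosed in 2–10% serum hold on to a lot of it. This happens in the culture dish, so better resolution cannot correct it.

Her next grids should spend around 18 hours in DMEM with only 0.1% fetal bovine serum, starting after the cells attach. Treatment then lasts 4 hours in L-15 with 0.1% serum and 200 µM CK-666, at 37°C in air. Vehicle grids need the same schedule with 0.2% DMSO. They provide the proper baseline, because serum deprivation modestly expands flat lattices even without drug. A further set in 10% serum shows how large that contribution is.

At collection, she should move each grid rapidly to ice-cold 100 mM PIPES-KOH, pH 6.9, supplemented with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Coverslips are unroofed by one second of sonication, but she should keep the technique her fragile films tolerate. Immediate fixation in 2% glutaraldehyde will hold the structures until freezing. Grids must never wait in warm, drug-free medium with serum, where branches reappear inside 30 seconds.

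The first measurement from the tomograms should be the proportion of coats touching a branched network in each group. The evidence for lowering serum is qualitative and comes from platinum replicas, so this is how she learns whether it holds on her grids. Networks should survive in controls and be absent from most treated coats, although unbranched filaments will remain. Without that outcome, similar radii are inconclusive.

She can then compare radii, areas and the numbers of flat, domed and spherical coats, checking any enlargement by fluorescence in whole cells. If cells fall off the film, she can try 100 µM for 4 hours in 0.1% serum with no prior starvation. Cells that need more serum can keep it, provided she labels the inhibition as partial.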